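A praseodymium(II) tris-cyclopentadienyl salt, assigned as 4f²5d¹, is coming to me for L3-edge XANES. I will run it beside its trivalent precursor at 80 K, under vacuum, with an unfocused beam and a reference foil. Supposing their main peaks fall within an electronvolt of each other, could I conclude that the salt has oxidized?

I would be inferring sameness from one matching number, yet different things can yield the same number. In edited plants, a PCR junction of the right length can come from true gene replacement or from donor DNA lodged elsewhere.

Here an added 5d electron should barely move the peak, so intact and oxidized material would both fit. I could be condemning a good preparation.

For several heavier lanthanides with these ligands, the second derivative decides it: a trivalent minimum 2–3 eV below the peak disappears on reduction. I can only suspect that praseodymium follows suit. I will process the precursor, independently authenticated reduced material and a 1:1 blend identically, expecting a clear minimum, none and a weakened one. If that holds, its absence from my sample at similar noise will mean predominantly divalent material.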